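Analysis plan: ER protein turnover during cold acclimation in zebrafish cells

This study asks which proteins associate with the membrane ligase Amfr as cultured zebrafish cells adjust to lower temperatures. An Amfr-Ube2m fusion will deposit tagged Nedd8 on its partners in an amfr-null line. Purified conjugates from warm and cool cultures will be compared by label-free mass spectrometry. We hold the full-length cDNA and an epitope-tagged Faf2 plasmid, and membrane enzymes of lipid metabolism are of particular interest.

Temperature comparisons will begin only after a construct pilot, because preserving Amfr's membrane architecture may give expression with almost no labeling. Cytosolic fragments can reach membrane-anchored targets, so we will fuse Ube2m to CUE, to CUE through G2BR, and to RING-deleted Amfr. Each will be blotted for expression, bulk Nedd8 conjugates and Faf2 modification against unfused Amfr. Only those positive in both transfer assays will enter proteomics. Our expectation that short forms will perform best is borrowed from mammalian AMFR, and the pilot will check it in fish.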